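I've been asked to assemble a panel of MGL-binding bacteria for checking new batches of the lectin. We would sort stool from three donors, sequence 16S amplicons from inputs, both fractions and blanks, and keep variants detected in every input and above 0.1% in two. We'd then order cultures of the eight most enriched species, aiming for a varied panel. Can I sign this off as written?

I keep returning to the order of operations. A candidate must clear a fixed bar in one measurement before any other evidence about it is heard. Such a bar loses real cases unevenly, taking all those that are faint in that measurement, and testing the survivors never reveals the loss. Screens of bacterial extracts for proteins that bind the nucleotide pppGpp have this weakness: a selective binder can fall just short of the cutoff, probably because other proteins raise the background, and retesting the hits won't retrieve it.

My bar is detection in unsorted stool. Sorting can lift a rare binder into view, and I'd delete it for having been invisible beforehand. The panel could end up small and confined to common gut species. Yet even a stray skin organism would serve for batch testing, provided that it binds.

So the plan needs a second list, of variants undetected in the inputs but recurring in positive fractions. I'll leave them unscored, because a pseudocount would decide their rank. I'll demote those at similar levels in blanks or cell-matched negative fractions, but none for habitat alone. Then I'll divide the order between both lists and test pure cultures by flow cytometry, accepting only staining that falls with 100 mM GalNAc and with 10 mM EGTA.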